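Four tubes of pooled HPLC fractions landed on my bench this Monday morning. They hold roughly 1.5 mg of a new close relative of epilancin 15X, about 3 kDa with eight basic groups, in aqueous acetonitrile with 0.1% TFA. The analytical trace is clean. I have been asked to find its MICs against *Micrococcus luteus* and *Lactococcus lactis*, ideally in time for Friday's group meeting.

I could dry these tonight and add water tomorrow, but I might then report a good antibiotic as a poor one. Those eight basic groups will hold on to trifluoroacetate under vacuum. There would be too little in the wells to trouble either organism, yet it could still push the MICs up considerably through its effect on the peptide. I want the chloride salt.

Today I will dilute and lyophilize the fractions, keeping 0.2 mg back. On Tuesday the other 1.3 mg goes into 3.9 mL of 2 mM HCl, about two equivalents, then into liquid nitrogen and onto the dryer overnight. I will do that again on Wednesday and Thursday, since three rounds is the minimum. On Friday I can finally dissolve it in sterile water, measure how much survived and verify its mass.

I am extrapolating from 15X, where even the mechanism is unsettled, so both salts will go on replicate plates from 20 to 0.01 µM. I will disregard a lone twofold gap. The group will have its MICs next week.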